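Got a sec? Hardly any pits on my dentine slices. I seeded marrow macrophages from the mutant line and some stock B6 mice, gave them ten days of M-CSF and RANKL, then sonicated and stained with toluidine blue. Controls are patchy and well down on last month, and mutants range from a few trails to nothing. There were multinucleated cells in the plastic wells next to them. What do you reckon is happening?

Since the B6 controls dropped too, I suspect the assay, so don't interpret the mutants yet.

1. Weak RANKL or a new serum lot is likeliest, as cells can fuse yet barely resorb. Try fresh RANKL at 50 to 100 ng/ml, M-CSF at 25 ng/ml and last month's serum.
2. Alkaline medium shuts resorption down. Check incubator CO2 and acidify to about pH 7.0 for the final two days.
3. Cells may have attached poorly, especially to a new dentine batch. Presoak slices overnight in medium and seed in a small drop.

TRAP stain a slice before sonicating next time. Sparse cells suggest attachment, small ones RANKL, and large osteoclasts without pits pH. If it still fails, differentiate on plastic and transfer equal numbers at day three.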